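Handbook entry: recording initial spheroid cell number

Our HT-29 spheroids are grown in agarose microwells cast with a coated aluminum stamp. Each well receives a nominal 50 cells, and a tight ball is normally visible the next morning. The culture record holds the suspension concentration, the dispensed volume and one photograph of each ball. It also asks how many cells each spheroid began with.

Most people enter 50, but that is only a ceiling. Lifting the stamp, coated or not, can tear the gel, snagging perhaps 10–50% of cells although they cannot adhere.

1. Count ten test dispenses of stirred suspension, because delivery varies.
2. At your starting time, image several wells per batch from rim to bottom, because spheroid photographs miss the walls. Waiting is no substitute, since most snagged cells stay for days.
3. Record delivered cells minus those outside the aggregate, because the range above is too uncertain to replace a count.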